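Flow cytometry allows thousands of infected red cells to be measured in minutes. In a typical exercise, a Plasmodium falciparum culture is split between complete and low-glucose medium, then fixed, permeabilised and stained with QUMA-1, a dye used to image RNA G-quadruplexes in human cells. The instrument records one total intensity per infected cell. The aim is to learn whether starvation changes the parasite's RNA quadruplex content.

Total intensity overstates the RNA signal. Limited evidence indicates that much QUMA-1 fluorescence in fixed parasites is nuclear and DNase-sensitive, despite the dye's selectivity in human cells.

Before staining, incubate stage-matched aliquots from each condition for one hour at 37°C with buffer, DNase (about 0.12 U/µl), RNases A and T1, or both treatments. Confirm DNA removal with DAPI. Estimate each sensitive fraction as (buffer − digested)/(buffer − unstained). Only fluorescence that RNase removes and DNase spares indicates candidate RNA quadruplexes. Without these tubes, a shift cannot be attributed to RNA.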